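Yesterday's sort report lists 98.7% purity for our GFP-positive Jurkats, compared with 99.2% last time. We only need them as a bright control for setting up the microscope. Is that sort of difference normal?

Yes, that's normal. A difference of half a percentage point is ordinary variation between sorts, and can come from gate placement, a little debris or the number of events counted in the purity check. At 98.7%, only about one cell in 75 falls outside your GFP gate, which is excellent for a microscope control, so go ahead and use them.

When you set up:

1. Let the cells settle for 10 to 20 minutes on poly-L-lysine-coated glass, since Jurkats otherwise drift.
2. Start with low illumination and adjust the exposure so that the brightest cells stay below saturation.
3. Recheck the exposure on your real sample, which may be much dimmer.

If you have spare cells, freeze a few vials once they are growing well to save yourself another sort.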